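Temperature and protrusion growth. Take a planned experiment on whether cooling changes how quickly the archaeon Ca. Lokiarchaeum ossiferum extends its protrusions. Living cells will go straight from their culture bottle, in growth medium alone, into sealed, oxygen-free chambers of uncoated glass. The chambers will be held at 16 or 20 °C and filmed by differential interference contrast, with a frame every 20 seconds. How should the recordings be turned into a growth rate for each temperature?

Trace the protrusions and take the slope of length against time.

Speed measurements in this species need special handling when they come from fluorescence movies. The probe FastAct shows its actin well, but protrusions stained with it and filmed under excitation light grow at very roughly half the rate measured in unstained cells. Here the chambers hold only culture, and the image is formed by transmitted light. With neither a probe nor fluorescence excitation involved, this is already the appropriate way to measure native growth.

Calibrate the pixel size, then measure each protrusion along its curve from base to tip in successive frames. Use periods of extension during which its whole length stays in focus, applying the same selection rule at both temperatures. Fit a straight line to length in micrometres against time in minutes. Its slope is the growth rate.

Average the slopes within each cell and then within each independent culture, since protrusions on one cell are not separate replicates. Compare the culture means at 16 and 20 °C, and report the rates as measured.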